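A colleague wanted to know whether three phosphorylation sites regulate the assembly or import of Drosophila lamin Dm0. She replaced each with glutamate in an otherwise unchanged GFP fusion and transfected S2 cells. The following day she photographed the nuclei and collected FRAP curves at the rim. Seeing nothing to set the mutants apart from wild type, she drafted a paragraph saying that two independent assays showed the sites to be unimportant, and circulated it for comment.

The assays are not independent. All her constructs can be farnesylated, and the resulting membrane attachment can hold a poorly polymerizing lamin at the rim while also limiting its mobility. Her draft should say that no difference was detected in the farnesylated protein and that anchoring might hide a defect. A stronger claim needs the following work, above all the first two steps.

1. Build a second version of wild type and every mutant, with serine replacing the CaaX cysteine. That gives eight constructs. Add free GFP as a mobility reference.
2. Express them in S2 cells at similar levels, and compare each mutant with the wild type sharing its CaaX status. Otherwise, the weaker rim targeting caused by anchor removal could be blamed on the glutamate.
3. Classify about 200 cells per construct at both 24 and 48 hours, since nuclear accumulation is gradual. Cells with at least 75% of their signal in the nucleus or cytoplasm take that label, and the rest are mixed.
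4. Bleach the rim, nucleoplasm and cytoplasm separately, and compare like with like. The mobile fraction equals (plateau − postbleach)/(prebleach − postbleach). Estimate diffusion as w²/(4t), where w is the radius of the circular bleach and t is the recovery half-time.
5. Incubate each purified protein at 0.1 mg/ml in physiological buffer for one hour and centrifuge for 20 minutes at 12,000 g. Compare what stays soluble with wild type and a known nonpolymerizing mutant. A pellet may contain filaments or aggregates.

A defect confined to the nonfarnesylated background would suggest that the anchor had compensated for it. Cytoplasmic accumulation could mean impaired import or impaired retention, and the cells' own lamins may mask defects in either background. The evidence for anchor masking amounts to one mutant and little FRAP data, so her sites may yet prove unimportant. The paired constructs are how she can check.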